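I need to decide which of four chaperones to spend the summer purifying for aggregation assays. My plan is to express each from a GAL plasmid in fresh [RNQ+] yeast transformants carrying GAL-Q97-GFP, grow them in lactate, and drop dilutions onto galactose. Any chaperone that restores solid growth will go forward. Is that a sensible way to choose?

Give the cultures one night in 2% galactose before you let the plates choose. Coming directly from lactate, even Hsp104 yields just scattered colonies when co-induced with Q97, so demanding solid growth could eliminate your best chaperone. Preculture makes rescue uniform without making inactive candidates grow.

Take empty vector and Hsp104 through identical handling, then spot density-matched tenfold dilutions on galactose and glucose. On any direct plates, treat colonies in excess of the vector's as leads. Purify the chaperones that beat the preinduced vector, do so again after retransformation, and leave Q97 expressed.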